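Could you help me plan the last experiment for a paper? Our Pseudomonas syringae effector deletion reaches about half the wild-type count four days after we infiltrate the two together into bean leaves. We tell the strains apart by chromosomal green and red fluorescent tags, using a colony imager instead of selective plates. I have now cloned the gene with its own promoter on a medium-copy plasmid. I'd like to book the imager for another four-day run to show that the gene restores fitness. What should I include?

Book three harvests, with the last at about two weeks. Rescue from a plasmid can appear much later than the defect, even with the native promoter. A useful construct may show nothing on day 4, little or nothing on day 7, and apparently full rescue on day 14.

1. Set the dates from your wild-type growth curve, covering rapid growth, the start of the plateau and the late, symptomatic plateau. For bean infiltrated at 5 × 10⁴ CFU/ml, start with days 4, 7 and 14. Declare the last your primary endpoint now, and inoculate enough plants to reach it.

2. Confirm that the tags are neutral over that period. Then compete the mutant and the complemented mutant separately against wild type at 1:1, and include an empty-vector control.

3. Plate and image each inoculum. Sample every mixture on every date, with at least three replicates in each of three experiments, and test recovered colonies for plasmid retention.

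4. Divide the test/wild-type colour ratio from the leaf by that from the inoculum. Analyze the logarithm of this competitive index (CI).

5. For each date, compare the complemented CI with the mutant's and with 1. No significant gain over the mutant means no detectable rescue. A gain that remains below 1 is partial rescue, and a gain indistinguishable from 1 is consistent with full rescue. The mutant must still be attenuated that day. Show confidence intervals, since noisy data can also look like 1.

6. If late rescue is absent, compete wild type carrying the construct against plain wild type in leaves and rich medium. A cost confined to leaves suggests an infection-specific effect, while a cost in medium suggests general burden. Try a single chromosomal copy next, since stronger expression can itself impair growth.

The evidence for this timing is thin and the cause is untested, so let your own time course establish whether two weeks suits your gene.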